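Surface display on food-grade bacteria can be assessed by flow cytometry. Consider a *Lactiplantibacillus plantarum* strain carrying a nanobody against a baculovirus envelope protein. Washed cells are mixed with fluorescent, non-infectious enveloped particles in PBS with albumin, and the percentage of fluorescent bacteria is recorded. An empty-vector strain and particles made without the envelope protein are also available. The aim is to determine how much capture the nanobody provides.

Include a competing sugar during binding, starting with 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL) in PBS with 2% BSA for samples and controls alike. Particles lacking the envelope protein still carry producer-cell glycoproteins, which probably attach to bacterial lectins. Albumin leaves these sugar-binding sites open. Such particles can adhere more than envelope-bearing ones do, so subtracting their signal understates capture.

Match the stocks by core protein content, and test both particle types on both strains, initially with and without sugar. Incubate for 4–5 hours at 4°C, wash, fix in 4% formaldehyde, and count. Report all four values. Estimate nanobody-dependent capture as the display-strain percentage minus the empty-vector percentage, both with envelope-bearing particles.

Where the competitor suits the strain, expect control-particle binding to fall roughly fivefold while capture barely changes. The evidence is narrow and concerns *Lactobacillus rhamnosus*, so let the paired tubes decide for this species. If background persists, titrate the sugar or try another competitor. Omit it when the binder recognizes mannose or when natural adhesion belongs in the measurement.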